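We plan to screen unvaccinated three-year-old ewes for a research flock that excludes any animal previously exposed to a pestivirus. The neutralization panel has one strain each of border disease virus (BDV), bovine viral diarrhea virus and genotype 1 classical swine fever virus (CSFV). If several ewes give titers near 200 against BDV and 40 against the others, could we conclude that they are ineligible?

Maternal antibody is the usual worry, but it is long gone by three years of age.

More interesting is that each species has just one representative. A test built on one variant can underread its relatives, which matters whenever the answer depends on ranking the signals. Sheep infected with a CSFV-related ovine pestivirus can neutralize genotype 1 CSFV poorly and genotype 2 strongly, so your panel could mislabel them as BDV cases. Naming the virus would require genotype 2 strains from the outset.

Your rule, however, excludes exposure to any pestivirus, and no added strain could erase a positive titer. Run the panel with its ordinary controls, record those ewes as pestivirus seropositive, and exclude them.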